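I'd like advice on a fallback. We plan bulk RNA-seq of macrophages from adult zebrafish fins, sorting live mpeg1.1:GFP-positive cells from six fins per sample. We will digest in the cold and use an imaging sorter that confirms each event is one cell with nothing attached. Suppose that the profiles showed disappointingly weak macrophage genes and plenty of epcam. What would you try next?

Most people would blame skin cells stuck to macrophages, but your imaging excludes those.

I would question letting one marker name the cells in a tissue where you haven't surveyed its range. Different lineages reuse genes, and selection captures them together. Neuroscientists meet this when astrocyte-binding beads bring along myelin-lineage cells from young mouse brain, probably because both carry the antigen. Another green population would similarly dilute your macrophage transcripts and contribute its own.

In whole larvae, even at five days, this reporter collects metaphocytes, dendritic-like cells, NK-like cells and neutrophils. Because they transcribe mpeg1.1, adjusting GFP and autofluorescence gates cannot isolate macrophages. Metaphocytes express epcam, making them my first suspect, although larvae can't tell us the mixture in adult fins.

Establish identity independently before making more bulk libraries. Run a single-cell pilot, looking for a separate epcam, cldnh and prox1a cluster and for the other three populations. If they appear, try adding red mfap4, and adopt double-positive sorting only if their markers are depleted.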